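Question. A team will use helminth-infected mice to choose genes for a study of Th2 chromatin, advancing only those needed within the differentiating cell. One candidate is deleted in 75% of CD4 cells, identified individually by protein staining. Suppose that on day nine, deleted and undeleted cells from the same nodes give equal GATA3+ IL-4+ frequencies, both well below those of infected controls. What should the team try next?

Model answer. Incomplete deletion might seem to dilute the mutant phenotype, but staining already separates the two populations.

The difficulty is that both draw on a signal that they must produce together. If most producers are disabled, even capable cells may go uninstructed. Here the undeleted quarter probably receives too little IL-4, so it resembles the mutants, and a good candidate could be discarded.

Shared failure does not rule out an intrinsic requirement. The team should retest the mutants among enough competent cells to restore the response. They should give irradiated CD45.1 hosts a 1:1 mixture of CD45.1/CD45.2 control and CD45.2 mutant marrow, wait at least eight weeks, infect, and compare donors within each mouse, excluding host cells. If both donors respond poorly, they should lower the mutant share. If both respond normally, the defect was probably environmental. The candidate advances if mutant cells remain impaired beside responding controls.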